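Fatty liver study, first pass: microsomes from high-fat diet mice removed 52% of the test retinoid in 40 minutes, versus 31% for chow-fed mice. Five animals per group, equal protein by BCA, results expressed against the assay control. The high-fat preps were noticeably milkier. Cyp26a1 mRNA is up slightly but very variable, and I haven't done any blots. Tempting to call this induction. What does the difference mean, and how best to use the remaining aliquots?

I wouldn't call it induction yet. Was the assay control each prep's own no-NADPH incubation? If it was buffer or a shared sample, report only parent recovered, with the fraction metabolised undetermined in both groups. Non-metabolic loss of a hydrophobic compound can vary enough between preps, even at equal protein, to create your whole gap. The milkiness suggests fat carryover, which can trap a retinoid and lower its recovery. Lipid also interferes with BCA, so protein loading may differ. Real induction remains possible, but variable mRNA is weak support.

I'd use the aliquots in this order:

1. Test recovery first. Spike each prep, quench immediately and extract, comparing with blank extract spiked afterwards. If the milky preps recover less, try hexane/ethyl acetate extraction with a labelled internal standard.
2. Recheck protein after precipitating it away from the lipid. If there's enough material, wash both groups by repelleting at 100,000 g for an hour.
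3. Run each mouse with and without NADPH at 0, 10, 20 and 40 minutes, around 0.5 mg/mL protein and 1 µM retinoid, under yellow light, alongside a microsome-free blank. For each mouse, percent NADPH-dependent depletion is 100 × (parent without NADPH − parent with NADPH) / starting parent. Loss without NADPH points to recovery or chemical degradation. Measure oxidised metabolites if possible, and make their initial formation rate the main readout if background loss or scatter rivals depletion.
4. If the difference survives, try talarozole at about 1 µM to test CYP26 involvement, and blot a reserved 50 µg per mouse. Other P450s, including Cyp2c and Cyp3a, also oxidise retinoids.

If material is tight, prioritise 0 and 40 minutes with and without NADPH, keeping the animals separate.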